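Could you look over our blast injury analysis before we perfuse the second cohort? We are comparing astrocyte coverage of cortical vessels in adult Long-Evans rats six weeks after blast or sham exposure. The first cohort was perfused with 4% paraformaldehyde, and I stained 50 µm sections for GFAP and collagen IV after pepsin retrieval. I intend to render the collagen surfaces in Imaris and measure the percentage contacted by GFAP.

Give the second cohort an independent vessel label. Even in shams, and despite pepsin, collagen IV often fails to show the most heavily wrapped segments, so your rendering would probably understate coverage.

1. Pilot a cold-perfused fluorescent dextran–acrylamide cast. Limited mouse evidence favors it over tomato lectin, which can leave vessels unmarked, and fluorescent gelatin, which can diminish GFAP staining.
2. Check that it is unbroken inside GFAP sleeves and that GFAP matches conventionally fixed tissue.
3. Render the cast alone, using one contact distance throughout.
4. Describe your existing results as applying only to collagen-positive segments.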